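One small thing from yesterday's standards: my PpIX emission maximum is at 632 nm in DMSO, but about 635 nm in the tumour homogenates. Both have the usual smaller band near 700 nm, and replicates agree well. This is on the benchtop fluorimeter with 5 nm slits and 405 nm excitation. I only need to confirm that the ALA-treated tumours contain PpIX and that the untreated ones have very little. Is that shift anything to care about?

No, that shift is normal. PpIX emission depends on its surroundings, and it typically peaks at about 632 nm in DMSO and 635 nm when bound to proteins and membranes. Together with the band near 700 nm, that is good evidence of PpIX.

Run treated and untreated homogenates at the same settings and tissue concentration, subtract the sloping background under the peak, and compare heights or areas. An overlay of the spectra will make your point. Just avoid reading absolute concentrations off the DMSO curve, because blood and scattering alter the signal in homogenates. If you later need those numbers, spike known amounts of PpIX into untreated homogenate.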